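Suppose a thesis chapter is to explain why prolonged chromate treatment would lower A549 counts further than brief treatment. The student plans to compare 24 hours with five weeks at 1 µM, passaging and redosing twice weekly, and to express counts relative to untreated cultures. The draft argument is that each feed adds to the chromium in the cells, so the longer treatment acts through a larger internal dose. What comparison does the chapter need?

Begin with what a harvest provides. A washed pellet contains an amount of chromium M in N cells of mean volume V, so the intracellular concentration is C = M / (N × V). This describes what the harvested cells hold, and nothing requires it to rise with the number of feeds.

On this regimen it falls. C reaches about one third of its 24-hour value by the first week and remains there through the fifth, while counts drop to about half those of untreated cultures. The lower level may come from dilution by cell division or from the time elapsed since the last feed. The draft's appeal to a larger concentration at harvest therefore fails.

To examine exposure history, the student needs a brief treatment that leaves the same C as the long one. If 24-hour uptake is proportional to the medium dose D, then C(acute) = k × D. A test exposure gives k = C(acute) / D(test). Setting k × D equal to C(chronic) yields:

D(match) = D(test) × C(chronic) / C(acute).

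To obtain the inputs, run the long treatment for two weeks, measuring M, N and V weekly, together with a 24-hour exposure at 1 µM and untreated controls. A ratio near one third puts D(match) around 0.35 µM.

The algebra took k to be constant below 1 µM, and the cells may not oblige. Expose comparable cultures to 0.1, 0.2, 0.35, 0.5 and 1 µM for 24 hours, measure C, and interpolate to the chronic value.

Then compare counts, each relative to its own control. A greater loss in the long arm would show that chromium concentration at harvest cannot by itself account for the effect. The student should drop the accumulation argument and build the chapter around measured chromium, adding a 24-hour arm at the lower, verified dose.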